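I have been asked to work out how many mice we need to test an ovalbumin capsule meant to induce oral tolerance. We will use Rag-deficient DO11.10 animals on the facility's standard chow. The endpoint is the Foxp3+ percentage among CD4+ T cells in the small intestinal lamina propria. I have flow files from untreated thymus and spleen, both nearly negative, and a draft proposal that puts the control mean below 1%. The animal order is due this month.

Before calculating anything, I need to stain lamina propria from untreated mice eating our chow. This strain can have a higher intestinal Treg percentage than wild type without ever meeting ovalbumin, even with an empty thymus and a nearly empty spleen. Wild type runs around 10–30%, so the draft's control mean could be over tenfold too low. I would then overestimate the effect, probably underestimate the variance, and order too few animals.

The evidence is narrow and other labs disagree, so I can't simply substitute a high number either. My pilot will cover each tissue we intend to report, with absolute counts. I'll include mice started on purified casein diet before weaning, which should reduce the background without removing it.

Could I just gate out the existing cells as thymic? No, they can look thymic by Helios, Neuropilin-1 and demethylation although they probably converted in the gut, so those features won't sort cells by origin.

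Once we choose a diet, I'll use its pilot mean and spread in the power calculation and give the controls empty capsules on that same diet.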